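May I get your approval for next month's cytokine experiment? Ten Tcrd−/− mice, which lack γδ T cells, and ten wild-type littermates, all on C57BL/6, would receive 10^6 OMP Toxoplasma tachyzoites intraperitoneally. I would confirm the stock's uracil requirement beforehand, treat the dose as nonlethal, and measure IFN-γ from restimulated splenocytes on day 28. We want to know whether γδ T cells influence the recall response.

Checking uracil dependence and then assuming survival is standard practice, and it fails in hosts such as Rag1−/− mice or those without αβ T cells, which this dose kills without reverting. Yours lack only γδ T cells, and such mice tolerate this strain, dose and route on C57BL/6, so no pilot is needed.

Culture washed parasites on fibroblasts for three days with and without 300 µM uracil. Once you see growth only with the supplement, inject all twenty, monitor them routinely, and harvest on day 28.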